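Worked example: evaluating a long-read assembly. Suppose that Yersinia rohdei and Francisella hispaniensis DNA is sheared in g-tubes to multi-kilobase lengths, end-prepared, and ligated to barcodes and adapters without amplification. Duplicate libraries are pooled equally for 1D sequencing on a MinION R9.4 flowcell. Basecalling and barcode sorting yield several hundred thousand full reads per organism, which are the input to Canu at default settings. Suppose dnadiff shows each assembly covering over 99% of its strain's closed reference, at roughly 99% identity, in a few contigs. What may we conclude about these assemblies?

If these assemblies later misled someone despite good dnadiff figures, where would I look? My first thought is structure. Coverage and identity are summed over local alignments, so a contig joined wrongly across an rRNA operon or insertion sequence could score just as well as a correct one. However, multi-kilobase reads span ordinary insertion sequences, and at a rough mean of 5 kb, several hundred thousand reads give hundreds-fold depth, with plenty of longer molecules. Canu also tends to break contigs at repeats it cannot resolve. Extensive misjoining therefore seems unlikely, and the same dnadiff report lists the inversions and relocations that would reveal it.

Next I consider barcode sorting, since reference coverage says nothing about extra sequence. Could reads from one organism have entered the other's assembly? Misassignment is usually on the order of a percent or less, and these genomes are too divergent for their reads to overlap much. I would expect at worst some small stray contigs, and having only a few contigs leaves little room for those.

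Finally, the DNA was never amplified, so it retains its methylation. Modified bases and homopolymers can be miscalled the same way in many reads, which means that both libraries could agree on a wrong base. This probably explains much of the missing 1%, but the reference comparison already counts those errors, so they don't undermine the reported identity.

I would conclude that the workflow produced nearly complete, highly contiguous draft assemblies of both genomes, with about 99% consensus identity. That still means roughly 10,000 differences per megabase, probably largely indels, which will cause many false frameshifts. The drafts are suitable for identification, broad gene content and overall genome organisation, but they need polishing, ideally with accurate short reads, before anyone calls SNPs or pseudogenes from them.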